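When comparing prey variants in a His-tag pull-down, it is natural to divide recovered prey by recovered bait, treating the bait as a loading control. But the prey can change how much bait comes back. With purified His-YfdR as bait and untagged E. coli DnaA as prey, on Co2+ magnetic beads with 20 mM imidazole for binding on ice and 50 mM for washing, YfdR recovery rises with the dose of wild-type DnaA even though YfdR input is fixed. At a matched dose, the weakly binding mutant DnaA F46A gives no rise. Dividing by recovered bait therefore gives wild type the larger denominator and hides part of the mutant's deficit in recovered prey.

The extra recovery requires the specific, Phe46-dependent interaction between DnaA and YfdR, rather than just more protein in the tube. How that interaction improves retention isn't established. YfdR may oligomerize or change conformation, or DnaA, which self-associates and sticks slightly to the beads, may supply the extra grip itself. In either case, recovered bait depends on the binding you are trying to measure.

Comparing prey at fixed bait input works. For this pair, 10 pmol of His-YfdR with 20 pmol of either DnaA variant distinguishes wild type from F46A. Quantify both proteins against standard curves, subtract the prey recovered without bait, and compare the remaining prey at matched doses. Report recovered bait separately. A different capture method can confirm the direction of a defect: F46A also binds less YfdR when DnaA is held on biotinylated oriC DNA.

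Partner-dependent recovery is not confined to metal-affinity beads. In biotin-oriC pull-downs, DiaA raises recovery of DnaA by stimulating its assembly on the DNA, and DnaB-DnaC also raises DnaA recovery slightly. How far the His-tag effect extends to other protein pairs, nickel resins or other imidazole concentrations isn't established, so don't assume that gentler washes or another resin remove it.

Before normalizing, run bait alone beside bait with the highest dose of wild-type prey and bait with the same dose of mutant, using fixed bait input and your usual washes. Quantify the bait band within the stain's linear range, ideally in three independent pull-downs.

Dividing by recovered bait is still reasonable when its recovery clearly matches bait alone across your conditions. Unless you have shown that, compare background-subtracted prey at fixed bait input and report recovered bait separately.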